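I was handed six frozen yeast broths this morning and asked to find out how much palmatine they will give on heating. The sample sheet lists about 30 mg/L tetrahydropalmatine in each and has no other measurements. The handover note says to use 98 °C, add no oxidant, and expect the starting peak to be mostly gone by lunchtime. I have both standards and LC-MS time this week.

Losing that peak only tells me the first step has happened. Four electrons must come off altogether, and the material probably waits partway. If I quit at lunch, I could report a quarter of what these broths can make. I need to follow palmatine itself, allowing about 36 hours.

The sheet also omits starting palmatine, so I will measure that, P0, alongside starting substrate, S0. My standards must reach about 29.7 mg/L plus P0.

I will cap replicate vials with identical headspace and collect them at 0, 4, 12, 24, 36 and 48 hours. Working in molar units, with current substrate S and palmatine P, my yield is (P − P0)/S0. The gap, S0 − S − (P − P0), stays labeled as possible product until samples half a day apart show no gain beyond replicate error.

The intermediates are only inferred, so I will check whether late palmatine gains exceed substrate losses. I won't promise a yield yet, since a third and 80% are both credible.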